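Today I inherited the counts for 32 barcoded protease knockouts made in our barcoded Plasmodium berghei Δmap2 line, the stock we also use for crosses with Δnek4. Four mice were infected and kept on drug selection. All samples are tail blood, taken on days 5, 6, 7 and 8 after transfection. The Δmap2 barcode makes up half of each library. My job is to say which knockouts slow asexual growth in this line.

Does the background need replacing? Δmap2 becomes a concern after fertilization, when its barcode share can sag and scatter in oocysts and gland sporozoites. For a cross, I would favor Δhap2 and check the share at each mosquito stage.

These parasites were sampled only in mice, though, so fertilization never entered the measurement. I can use the ordinary analysis. I will divide each knockout's reads by total target reads, follow that frequency across the four days within each mouse, and report the knockouts that consistently decline. The line can stay.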